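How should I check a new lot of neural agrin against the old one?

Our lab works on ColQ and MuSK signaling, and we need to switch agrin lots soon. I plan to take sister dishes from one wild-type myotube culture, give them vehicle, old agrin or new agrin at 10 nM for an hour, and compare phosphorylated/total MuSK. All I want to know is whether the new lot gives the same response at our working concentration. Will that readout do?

Yes, phospho/total is the right readout for this.

The time to worry about it is when the cells being compared start with different amounts of receptor on their surfaces. Your lab's ColQ work is such a case. Relative to a wild-type line, cultured ColQ-deficient myotubes have just as much MuSK overall but roughly 40% less where agrin can get to it. Their ratio looks normal after stimulation, although phosphorylation calculated per surface receptor is substantially higher. For that comparison, you biotinylate unstimulated dishes in parallel and present phosphorylation both ways.

Your lot test uses sister dishes from a single culture, so they all begin with the same surface pool. The correction uses the surface level of unstimulated cells, which means that you would divide every ratio by the same number. The comparison between lots would come out exactly as before.

Here is how to run it.

1. Assign replicate sister dishes to vehicle, the old lot and the new lot.
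2. Dilute both lots to 10 nM in the same medium, and treat each dish for one hour, staggering the starts if necessary.
3. Chill the dishes and lyse them in buffer containing phosphatase and protease inhibitors.
4. Immunoprecipitate MuSK from equal amounts of protein, and load all three conditions on the same gel.
5. Blot for phosphotyrosine and MuSK, keeping the signals within the linear range.
6. Subtract background and divide the phosphotyrosine signal by the MuSK signal in each lane.
7. Confirm that the old lot raises the ratio above vehicle, then express the new lot relative to the old and judge any gap against the spread among replicates.

Leave the biotin reagent in the freezer for this job, and accept or reject the lot on phospho/total.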